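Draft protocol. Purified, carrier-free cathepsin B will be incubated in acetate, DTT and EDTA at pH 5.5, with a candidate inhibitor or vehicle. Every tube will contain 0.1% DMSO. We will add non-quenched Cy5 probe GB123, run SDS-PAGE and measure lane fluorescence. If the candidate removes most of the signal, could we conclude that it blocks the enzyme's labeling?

Comments. Solvent inhibition is the obvious worry, but DMSO is matched throughout.

The design also credits one part of a molecule with the whole molecule's signal. That misleads in malaria parasites, where a DNA-binding protein can activate a reporter without the attached domain under test. With serum-grown cells, both GB123 and its inactive amide analog give a strong, SDS-resistant albumin band near 66 kDa, which is weak with the quenched probe. That background inflates lane totals, but it requires albumin. These tubes contain no protein except cathepsin B, so the usual reading holds.

1. Load equal amounts of enzyme and scan as planned.
2. Express the treated signal as a fraction of the vehicle signal.
3. If it falls reproducibly, conclude that the candidate blocks labeling of cathepsin B under these conditions.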